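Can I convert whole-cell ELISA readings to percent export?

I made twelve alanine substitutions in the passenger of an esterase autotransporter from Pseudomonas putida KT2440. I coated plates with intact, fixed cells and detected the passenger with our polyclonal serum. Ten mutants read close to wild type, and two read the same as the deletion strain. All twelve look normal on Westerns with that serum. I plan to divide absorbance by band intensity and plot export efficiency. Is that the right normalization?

That ratio could assign zero export to two fully exported, working enzymes. Your denominator measures denatured protein, but your numerator needs epitopes accessible on fixed cells. One substitution can wipe out even polyclonal binding there, apparently by reshaping the passenger. Nobody knows how often, since the evidence is slim, so check both mutants.

Shave unfixed, intact cells with proteinase K. Begin with 10^9 cells/mL, 20 µg/mL enzyme and 37°C, timed to strip wild-type passenger without touching a protease-sensitive periplasmic marker. Stop the reaction and run your Western with undigested samples alongside. If the mutant bands vanish, the passengers were outside.

For confirmation, put triple FLAG into the wild-type and mutant passengers, distant from your alanines. Check that expression holds, then probe intact cells for tag and passenger, with untagged and export-blocked controls in the same background.

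Only report defective export if the protein is digested solely after permeabilization, with no surface FLAG and nothing released. Mark mixed outcomes unresolved, and label your current axis "serum binding".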